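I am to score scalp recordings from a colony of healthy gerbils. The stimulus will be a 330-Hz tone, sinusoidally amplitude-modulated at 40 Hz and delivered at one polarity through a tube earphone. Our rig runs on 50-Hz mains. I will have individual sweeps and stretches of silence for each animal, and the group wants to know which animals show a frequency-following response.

My first thought is to look at 330 Hz, but the sound also contains sidebands at 290 and 370 Hz, and phase locking to those counts too. Healthy adult humans occasionally pass at the upper sideband while missing the carrier. That rests on slim evidence from a 220-Hz tone, so I must check whether it happens in gerbils with ours.

None of my three frequencies is a multiple of 50, so I will fix all three as targets beforehand. I will average the sweeps, take the spectrum and test every animal identically. Three targets give noise more chances, so the whole rule must be run on separate, matched silence and tightened if it exceeds our intended false-positive rate. I also need a clamped-tube recording, because electrical leakage contains sidebands too. Any peak that persists there cannot count.

I will accept any target that clears these checks and tabulate which one, so sideband-only animals are visible. If none passes, I will review noise and sweep count, then enter "not detected."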